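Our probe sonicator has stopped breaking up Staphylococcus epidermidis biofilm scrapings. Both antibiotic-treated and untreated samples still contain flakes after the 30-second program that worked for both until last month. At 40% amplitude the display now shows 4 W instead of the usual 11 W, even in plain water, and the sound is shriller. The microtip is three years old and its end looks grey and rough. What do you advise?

Replace the microtip. A grey, rough end is typical of cavitation erosion, and a worn or cracked tip transfers energy poorly and can shift out of resonance. The drop from 11 W to 4 W in plain water puts the fault in the instrument.

First rule out a loose joint, which can also cause a shrill note. Unplug the unit, remove the tip, clean the threads and mating faces with alcohol, and look for cracks. If it is intact, refit it with the proper wrenches to the manufacturer's torque and retest in water at your usual volume and depth. Light wear can be polished out if the manual allows, but deep pitting or any crack means replacement. Don't raise the amplitude to compensate, as the tip could snap.

Borrowing a compatible tip is the quickest confirmation. If that also reads about 4 W, the converter, cable or generator needs servicing.

Meanwhile, vortex the scrapings with glass beads for a minute, bath sonicate for five minutes and vortex again, treating both groups identically. Regard counts since last month as suspect, because flakes give low, erratic CFU.

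Once the new tip is fitted, check that 30 seconds still disperses the biofilm without reducing viability, and log the wattage in water monthly to catch wear early.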